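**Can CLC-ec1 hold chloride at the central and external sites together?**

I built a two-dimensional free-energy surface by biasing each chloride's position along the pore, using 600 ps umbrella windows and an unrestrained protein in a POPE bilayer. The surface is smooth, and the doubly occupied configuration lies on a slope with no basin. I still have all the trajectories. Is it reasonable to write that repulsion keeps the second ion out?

Not until you have examined F357. Its ring points away from the chlorides, but its backbone amide lines both sites and is coupled to χ1 (N–Cα–Cβ–Cγ). That angle switches too seldom to equilibrate in such short windows, so WHAM can blend different landscapes and lose a real basin. A crystal starting structure offers no protection, since the preferred angle depends on which sites are filled.

Plot χ1 for each window, along with the torsions of the other lining residues. Then build the surface twice, once with F357 held near −160° in all windows and once near −70°. Use just enough stiffness to stop flips, and unbias the sets independently. Their energy zeros are unrelated, so compare shapes only.

Next, umbrella-sample χ1 with the pore empty, with each site filled alone, and with both filled, starting from both rotamers to test convergence. If −160° gives a two-ion basin, two bound ions should in turn favor −160°.

The −70° state comes from limited simulation evidence, so confirm its behavior with your own force field.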